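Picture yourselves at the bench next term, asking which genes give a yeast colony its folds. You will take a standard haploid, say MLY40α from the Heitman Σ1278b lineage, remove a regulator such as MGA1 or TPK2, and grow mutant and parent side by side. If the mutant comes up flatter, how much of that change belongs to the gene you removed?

You cannot tell yet, because that mutant has two broken genes. MLY40α comes with a premature stop in RIM15. In haploids of this lineage, losing RIM15 does little, and losing MGA1 or TPK2 does little, but combine RIM15 loss with either deletion and the folds visibly recede. Your control looks fine, so you blame one gene. When someone hands you an old knockout, sequence its RIM15 before interpreting it. When you make your own, start from a parent with verified intact RIM15, such as MLY41a, and keep ploidy and mating type matched.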